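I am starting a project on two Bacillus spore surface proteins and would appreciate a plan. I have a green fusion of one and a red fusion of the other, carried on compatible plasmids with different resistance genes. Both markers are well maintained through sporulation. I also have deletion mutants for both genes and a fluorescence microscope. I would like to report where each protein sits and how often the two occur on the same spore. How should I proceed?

Keep the plasmids for a first look at location, but rebuild the strain before measuring proportions. Even with marker retention above 99%, plasmid fusions can leave many spores dark. Resistance does not show that a protein was expressed, matured, assembled and stayed attached. Two plasmids give a mixture of doubly labeled, singly labeled and dark spores that you could mistake for biology. The cause is unsettled, so segregation calculations cannot correct for it.

1. Integrate both fusions in single copy at a neutral locus such as the amylase gene, in tandem with a terminator between them. This matters most. Expect less brightness but more consistent labeling, potentially above 90% for an individual fusion.

2. Give each gene its own native promoter and ribosome binding site, because swapping these can change localization.

3. Select a few hundred spores in brightfield, then score both colors against untagged spores. For each category, report p = spores in that category / n, where n is the total scored, with standard error sqrt(p(1 − p)/n). Repeat with independent preparations, and describe patterns among labeled spores separately.

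4. If you also count plasmid-bearing spores, measure resistance in that same batch. Dark spores beyond the sensitive fraction are not accounted for by marker loss. Compare both frequency and pattern with the integrated strain, since multiple copies sometimes broaden the signal.

5. Image cells during sporulation to separate absent expression from failed assembly or later shedding. If fluorescence stays cytoplasmic, tag the other end. Use unfused fluorescent protein to test for nonspecific sticking.

6. Test each fusion in its deletion mutant alongside the untagged gene, because correct localization does not prove function.

This advice rests on exosporium proteins in one species, and the size of the plasmid-associated dark fraction is not established. Your own counts must supply that number.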